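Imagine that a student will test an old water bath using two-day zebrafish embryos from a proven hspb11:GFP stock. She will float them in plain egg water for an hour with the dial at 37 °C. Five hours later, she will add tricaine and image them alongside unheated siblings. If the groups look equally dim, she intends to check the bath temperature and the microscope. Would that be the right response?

Question 1. When does tricaine give a false negative with this reporter?

It does so when a routine dose is present during heating, which abolishes induction.

Question 2. Could that explain equally dim groups here?

No. Her embryos would be heated in plain egg water and meet tricaine only at imaging, when any induced GFP would already be present.

Question 3. What should she do if she sees no difference?

She should conclude that the stimulus or readout failed, and proceed as intended by putting a thermometer in the bath and checking the microscope settings.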